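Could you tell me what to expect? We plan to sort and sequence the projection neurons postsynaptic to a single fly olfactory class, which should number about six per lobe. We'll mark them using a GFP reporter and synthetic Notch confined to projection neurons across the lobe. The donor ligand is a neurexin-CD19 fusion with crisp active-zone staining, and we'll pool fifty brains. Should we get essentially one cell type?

You may well get several. Your expectation of purity comes from how a component looks, and appearance can stay normal while a stricter requirement fails. Stem-cell biologists find that pancreatic progenitors bearing both approved markers sometimes make hardly any insulin-producing cells.

Your staining shows where most ligand sits, whereas purity requires the remainder to activate nothing. If it does activate other cells, the sorter will collect them too, and you'll assign their transcripts to your circuit.

Neurexin fusions can label projection neurons of other glomeruli, probably through nonsynaptic contacts. I can't give you a frequency, and labs' experiences conflict, so look before dissociating anything. In intact brains with a membrane-bound reporter, count labelled uniglomerular neurons whose dendrites lie outside your glomerulus. Test synaptobrevin and syndecan fusions alongside, since both can be glomerulus-specific. Sort only with a ligand whose count stays at driverless background, and score multiglomerular neurons separately, because they may be real partners.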